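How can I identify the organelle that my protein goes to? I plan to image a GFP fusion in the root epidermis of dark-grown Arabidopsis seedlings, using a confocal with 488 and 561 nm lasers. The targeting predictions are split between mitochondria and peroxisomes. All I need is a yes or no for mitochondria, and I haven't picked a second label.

Chlorophyll fluorescence often complicates a red channel, but dark-grown roots have essentially none.

A subtler issue is that any live counterstain enters a working organelle and may alter it in every cell you see. MitoTracker Red, the usual choice, can make Arabidopsis mitochondria look larger and more elongated than genetically encoded markers do, through an unconfirmed mechanism. Someone after native length would need unstained reporter plants.

To spoil a conclusion, though, that change has to affect the property being reported, and you are reporting identity. A lengthened mitochondrion is still a mitochondrion, and any GFP in it goes along with it.

So use MitoTracker Red with your ordinary staining and rinsing protocol. Scan the two channels sequentially, line by line, so that moving organelles stay in register. If the green bodies consistently coincide and travel with the red ones, your answer is yes.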